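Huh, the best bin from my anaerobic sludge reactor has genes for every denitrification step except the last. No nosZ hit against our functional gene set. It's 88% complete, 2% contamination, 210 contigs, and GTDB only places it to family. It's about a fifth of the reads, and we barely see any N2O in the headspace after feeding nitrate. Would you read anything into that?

Not much yet. My bet is that nosZ is there and your search missed it. Many gene sets cover clade I well but miss the divergent clade II, which is common in sludge and in poorly described lineages. It could also lie in the missing 12% of the genome.

I'd check in this order:

1. Search the bin's proteins with HMMs covering both clades, or use KofamScan (K00376) and inspect near misses. Confirm candidates by their CuA and CuZ binding sites, neighbouring nosDFYL genes and position in a tree.
2. Search the whole assembly, including unbinned contigs. At a fifth of the reads, this organism's contigs should stand out by depth. Check links in the assembly graph, and try reassembling a subsample at about 50 to 100-fold coverage.
3. Search the reads with DIAMOND against both clades. If no nosZ approaches the depth of the bin's single-copy genes, real absence becomes credible.

A true absence would be unremarkable, because partial denitrifiers are common and neighbours can consume their N2O. Your headspace only shows net production by the community, and N2O is quite soluble. Check nrfA and ammonium too, since the nitrate may be going to ammonium instead.

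For a functional test, run nitrate-fed bottles with and without 10% acetylene. N2O accumulating only with acetylene shows that it is being made and consumed, though not by whom.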